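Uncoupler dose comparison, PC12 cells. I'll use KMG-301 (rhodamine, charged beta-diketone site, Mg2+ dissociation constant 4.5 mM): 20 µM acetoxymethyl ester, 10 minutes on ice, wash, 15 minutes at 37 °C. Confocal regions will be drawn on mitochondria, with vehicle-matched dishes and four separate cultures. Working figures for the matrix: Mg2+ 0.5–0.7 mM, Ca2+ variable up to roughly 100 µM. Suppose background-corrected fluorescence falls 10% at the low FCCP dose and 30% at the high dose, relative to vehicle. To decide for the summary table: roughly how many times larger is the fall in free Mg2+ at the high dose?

Let's follow a probe molecule. It enters as an ester in the cold, collects in mitochondria and is hydrolysed on warming. It is then in a matrix with about 0.6 mM Mg2+, far below its 4.5 mM dissociation constant, so it is bound only about 12% of the time. That puts us on the nearly linear part of the binding curve.

When FCCP arrives, the potential falls and the matrix loses some alkalinity. Could our probe leave, especially at the high dose? Its unmasked charged site makes membrane crossing slow, so it should remain trapped over a short recording, and a shift towards neutral pH should do little to this dye.

It also meets Ca2+, which FCCP can release. To mislead us, calcium would have to supply a sizeable share of the starting signal. Charged beta-diketones bind Ca2+ weakly, in the millimolar range or beyond, unlike probes such as mag-fura-2. Even if we pessimistically grant equal affinity and brightness, the full 100 µM would occupy only about 2% of the probe, against 12% for Mg2+. That extreme could affect the smaller reading, but it needs peak calcium at baseline as well as no selectivity. With resting calcium usually far lower and the probe favouring Mg2+, we expect a minor contribution.

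Now we can convert the readings. If fluorescence follows occupancy, a 10% fall takes Mg2+ from 0.60 to roughly 0.53 mM, and a 30% fall takes it to roughly 0.40 mM. The drops are about 0.067 and 0.196 mM, a ratio of 2.9. Any fluorescence from unbound probe would enlarge both inferred drops by nearly the same factor, barely changing their ratio.

For the table, we can say that the fall in free Mg2+ is roughly three times larger at the high dose.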